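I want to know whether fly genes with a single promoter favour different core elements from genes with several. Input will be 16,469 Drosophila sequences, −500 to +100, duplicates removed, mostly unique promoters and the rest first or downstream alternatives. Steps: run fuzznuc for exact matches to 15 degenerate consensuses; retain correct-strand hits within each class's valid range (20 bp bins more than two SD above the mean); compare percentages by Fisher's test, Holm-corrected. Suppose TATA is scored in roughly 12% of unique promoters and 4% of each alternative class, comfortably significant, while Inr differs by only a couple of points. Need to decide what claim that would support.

If this conclusion proved wrong despite sound statistics, I would look at what counted as a hit. Exact matching misses variant TATA boxes, but a shared miss rate leaves the ratio intact. To erase 12% versus 4%, detection would have to be three times poorer in alternative promoters, and I see no reason for such different variant usage.

Class-specific windows could also matter, especially if alternative start sites are mapped less precisely. However, TATA sits near −30, and 20 bp bins tolerate modest errors. Both alternative classes would have to lose about two thirds of their otherwise detectable sites. A wider window for unique promoters would admit some chance matches, but is unlikely to add eight percentage points. I would expect these choices to shift the percentages without removing the contrast, which a recount in one common window would readily confirm.

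I would claim that canonical, appropriately positioned TATA motifs are about three times as frequent in unique promoters as in first or downstream alternatives, while Inr frequency is broadly similar. That supports different core element preferences at the sequence level, with TATA still a minority feature in every class.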